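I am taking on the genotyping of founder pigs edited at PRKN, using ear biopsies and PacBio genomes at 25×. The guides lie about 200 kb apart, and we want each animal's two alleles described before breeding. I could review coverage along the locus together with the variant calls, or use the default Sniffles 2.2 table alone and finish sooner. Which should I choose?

The quicker route lets a preset threshold dispose of candidates unseen. Such thresholds tend to lose a particular kind of true case while the easy cases keep the output looking respectable. Metabolite peak picking does this when it keeps strong ions but filters out their weak relatives, leaving too little to work out a compound's mass.

My vulnerable class would be the full deletion between the guides. At 200 kb it faces Sniffles' depth test, which applies above 50 kb and can reject a true heterozygote when coverage is uneven. A smaller deletion at one cut would escape that test, and I might record the opposite allele as intact.

With human Nanopore genomes, defaults can report one deletion and miss a larger one on the other allele. For pigs and PacBio that's only a suspicion, but enough to choose the coverage review and leave single-call animals undetermined meanwhile. I'll plot binned depth a few megabases beyond both guides. A halved stretch without a call would point to the same problem. I'll rerun with `--long-del-coverage 1.5`, confirm additions with junction reads and phase them. I'll also look for raised plateaus, because large gains may stay uncalled despite tuning and realignment.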